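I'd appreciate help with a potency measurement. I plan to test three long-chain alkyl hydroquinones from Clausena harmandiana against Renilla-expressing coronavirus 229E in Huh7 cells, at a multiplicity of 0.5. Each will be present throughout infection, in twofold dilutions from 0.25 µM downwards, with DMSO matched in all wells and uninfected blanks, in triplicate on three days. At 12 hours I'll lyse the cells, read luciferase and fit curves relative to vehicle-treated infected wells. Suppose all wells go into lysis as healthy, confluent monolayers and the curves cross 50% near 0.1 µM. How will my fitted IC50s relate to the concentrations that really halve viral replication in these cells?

The natural reading is that about 0.1 µM halves replication, since Renilla output tracks the amplification and expression of the viral genome, and your matched vehicle wells define the uninhibited level.

Host cell killing could undo that. Lipophilic hydroquinones can be cytotoxic, and dead cells make no luciferase, so toxicity would make the compounds look more potent than they are. To explain a halving of signal, though, roughly half the cells would have to be lost or badly damaged within 12 hours, which would show as rounding, detachment or gaps. Your monolayers are healthy and confluent at lysis, even at 0.25 µM, two and a half times the midpoint. Slower growth could also do little to cell numbers over so short a period in confluent wells. Toxicity at higher doses or after longer exposure would not affect these readings.

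The straightforward reading holds. Your fitted IC50s should approximate the concentrations that really halve replication, about 0.1 µM in Huh7 cells under these conditions, with the spread across the three days giving your uncertainty.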